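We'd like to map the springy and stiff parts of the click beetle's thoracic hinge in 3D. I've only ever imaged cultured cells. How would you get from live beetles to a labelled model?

I'd start by imaging the cuticle's own fluorescence by confocal, then segment the stacks. Practise on a few small, pale beetles, because dark cuticle limits imaging to tens of micrometres.

Chill the beetles, kill them by freezing, and dissect in PBS. Photograph the intact hinge, including the prosternal peg and mesosternal lip, under white light and 365 nm UV, where resilin, the rubbery protein, glows blue. Remove the muscle, halve the hinge lengthwise, and take it through 50% into pure glycerol overnight. Mount with spacers under a number 1.5 coverslip. Avoid glutaraldehyde, KOH and bleach, which alter the signal.

Using a 10× or 20× objective, one Airy unit and 1–3 µm steps, scan sequentially at 405, 488, 561 and 640 nm. Blue usually indicates soft or resilin-rich cuticle, green intermediate material, and red sclerotised cuticle. Check the blue against your UV photographs, since chitinous cuticle also fluoresces blue at 405 nm. If the UV patches don't stand out, try staining overnight with 0.01 mg/ml Acridine Orange in PBS with 1% Triton X-100 (488 nm excitation, 520–580 nm collection). It marks froghopper and planthopper resilin but isn't chemically specific, so in beetles trust it only if it matches those photographs.

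Classify the materials in ilastik, then tidy the labels and export surfaces in 3D Slicer, checking the voxel dimensions.

If the hinge is too opaque, which is likely in larger species, get the shape from micro-CT first and assign materials from 50–100 µm sections. Colour only suggests mechanical properties, and stiff cuticle can be a spring too, so use nanoindentation on hydrated samples if you need actual stiffness.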